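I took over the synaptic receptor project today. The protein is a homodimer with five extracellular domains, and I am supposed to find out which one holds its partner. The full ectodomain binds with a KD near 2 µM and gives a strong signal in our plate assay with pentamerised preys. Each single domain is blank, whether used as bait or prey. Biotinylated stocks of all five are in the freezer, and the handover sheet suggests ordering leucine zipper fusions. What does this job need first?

Before ordering anything, I should put all five blank domains on a surface plasmon resonance (SPR) chip. An isolated domain can fail in both plate orientations and still have nearly full affinity. Pentamerisation may not rebuild a lost dimer, whereas crowding on a chip might, and SPR needs no washes. Neither explanation is proven, and I don't know how common this is, but testing requires no cloning.

I'll capture about 150 response units of tag-only reference on streptavidin. Each domain and the full ectodomain then get a target of 150 × construct mass / reference mass. I'll gel-filter monomeric partner just before use, because aggregates inflate affinity, and inject 0.2 to 20 µM at 20 µl/min.

I'll fit reference-subtracted plateaus to R = Rmax × C / (KD + C), with C as partner concentration. Specific, saturable binding near the full ectodomain's KD locates the main site, provided fresh preparations agree. Negatives get another run at higher density with a matched reference. Only if all stay blank will I check folding and oligomeric state, then order adjacent pairs and zippers.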